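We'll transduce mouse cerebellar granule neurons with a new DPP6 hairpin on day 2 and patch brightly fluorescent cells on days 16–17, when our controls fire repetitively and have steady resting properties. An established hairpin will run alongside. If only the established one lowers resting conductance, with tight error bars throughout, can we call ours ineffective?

**Best answer:** Untransduced cells won't dilute the result, since you're choosing fluorescent ones.

A negative scored at one time does invite another question, because anything slow resembles a failure until it gets going. Drug-treated Toxoplasma parasites, for instance, can be counted as dead when they simply haven't yet cleared visible patches in their host cells. That error needs a reading taken before the response has developed. In granule neurons the risk comes at days 8–10, when DPP6 knockdown has much less effect, probably because the cells are immature.

Yours will be past two weeks and electrically settled, inside the recommended window of days 14–18. So yes, report the hairpin as ineffective on resting conductance under these conditions. Keep your dates and carry on with the established one.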